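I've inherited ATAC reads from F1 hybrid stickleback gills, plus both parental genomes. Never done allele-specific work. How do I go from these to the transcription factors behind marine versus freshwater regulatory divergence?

Compare marine and freshwater alleles within each fish. They share the same nuclei, so imbalance indicates cis divergence.

Align the parental genomes to identify distinguishing variants, map the reads, remove mapping bias with WASP, and deduplicate. Count fragments per allele per peak, requiring about 20 informative fragments, and test across fish with a beta-binomial model. Check that ratios center on 50:50, and exclude male sex chromosomes.

Scan both parental versions of each peak with JASPAR vertebrate motifs. For each family, ask whether motif changes are enriched in imbalanced peaks over balanced peaks with similar coverage and variant density, and whether the stronger motif is on the more open allele.

Gill expression data will narrow families to candidates. Detecting changes in the factors' own activity also requires parental samples.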